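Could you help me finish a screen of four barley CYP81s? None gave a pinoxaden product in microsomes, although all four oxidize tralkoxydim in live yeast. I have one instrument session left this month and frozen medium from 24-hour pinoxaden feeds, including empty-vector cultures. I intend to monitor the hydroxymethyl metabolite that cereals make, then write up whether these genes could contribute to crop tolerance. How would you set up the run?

In day-long yeast cultures, an aryl methyl group can be oxidized all the way to a carboxylic acid, leaving no detectable alcohol. Host reductases offer little protection, since alcohol and aldehyde interconvert while the acid effectively never returns. Your intended run could therefore miss active enzymes.

1. Make the acid, [M+H]+ 347.160, your main target. Also collect de-esterified pinoxaden (317.186), the alcohol (333.181) and the aldehyde (331.165).
2. Run all four enzymes, because microsomal negatives can work in cells. Inspect small peaks, even those hundreds of times below your tralkoxydim product.
3. Require more acid than the empty vector gives, and verify it with fragments or a standard.
4. Reserve "inactive" for enzymes lacking all three products in both assays, so recheck your microsomal files too. Tralkoxydim turnover cannot exclude a false negative for pinoxaden. If the assays disagree, match doses and measure uptake.

Support for the acid prediction is limited, and the route is unsettled. Feeding the alcohol to empty-vector yeast will test whether the host can finish the oxidation. P450-dependent acid supports the initial hydroxylation, but need not dominate in barley.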